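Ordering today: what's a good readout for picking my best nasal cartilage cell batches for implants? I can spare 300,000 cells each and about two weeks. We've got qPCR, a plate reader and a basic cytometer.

I'd use 14-day pellet cultures and rank batches by glycosaminoglycan (GAG) per DNA, since that measures matrix production more directly than surface markers do.

1. Order TGF-β3, ITS+, dexamethasone, ascorbate-2-phosphate, polypropylene V-bottom plates, papain, DMMB, chondroitin sulphate standard and PicoGreen (Hoechst also works; both need fluorescence).
2. Spin three 80,000-cell pellets per batch at 300 g for five minutes, matching passages and including a reference batch.
3. Feed three times weekly with serum-free high-glucose DMEM containing ITS+, 10 ng/mL TGF-β3, 100 nM dexamethasone and 50 µg/mL ascorbate-2-phosphate.
4. Digest overnight in papain at 60°C, then measure DNA and GAG (525 nm, immediately after adding DMMB).

Favour batches high in both total GAG and GAG/DNA. Use the leftover cells for COL2A1/COL1A1 qPCR as a tiebreaker, and check your ranking against eventual implant quality.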